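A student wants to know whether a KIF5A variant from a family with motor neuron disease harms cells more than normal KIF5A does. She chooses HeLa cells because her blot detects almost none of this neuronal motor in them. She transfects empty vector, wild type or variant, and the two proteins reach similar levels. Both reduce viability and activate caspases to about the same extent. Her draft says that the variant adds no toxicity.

**1. What should she do before keeping that sentence?**

She should repeat all three transfections with and without knockdown of the paralog KIF5B, after confirming that her cells express it. Control or KIF5B siRNA goes in a day before the plasmids, at a dose that leaves vector cells healthy. Blots at harvest should confirm depletion and matched construct expression.

**2. Why was matched expression insufficient?**

Cells without KIF5A can still get similar motor activity from KIF5B. Adding wild type may push the total to a harmful level, so a variant that is toxic for its own reasons looks no worse. Such masking has been seen with a different protein, on limited evidence, so she must test it here.

**3. Which outcome would change her conclusion?**

She should divide each readout by vector given the same siRNA and test the construct-by-siRNA interaction across independent experiments. If knockdown returns wild type to baseline while the variant stays toxic, that supports a toxic gain of function, since an inactive variant should resemble vector. If both stay toxic, she should check depletion and titrate expression.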